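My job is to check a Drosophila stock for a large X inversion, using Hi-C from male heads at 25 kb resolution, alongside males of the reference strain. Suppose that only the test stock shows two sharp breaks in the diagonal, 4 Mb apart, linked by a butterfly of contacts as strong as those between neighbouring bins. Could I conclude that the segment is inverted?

I'd be reading structure from something that lacks its usual companion, and losing a companion can change how the remainder folds. Fly homologs normally pair, and simulated chromosomes deprived of pairing make relatively more distant contacts, probably because they flex more easily. If I were attributing the male X's shallow decay to chromatin activity, I'd need a pairing control as well as matched coverage.

That refolding may well be present here, but could it change my answer? It tilts a curve modestly. It can't sever contact between adjacent bins at two exact points and make sites 4 Mb apart behave as neighbours. Besides, the reference males have a lone X too.

So yes, I could call the inversion. I'll read the breakpoints from the butterfly in the ordinary way and report them to the nearest bin.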